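Some macrophages in mouse colon lack CD64, the marker normally used to exclude them, and so get counted as dendritic cells. Throwing out all cells with another macrophage marker, CD14, loses real dendritic cells too. It takes a further stain, CD26, to separate them.

I also read about MPP8, a protein used to map the silencing complex HUSH on the genome. It binds independently as well, so its signal can climb where HUSH is disappearing. In both cases a supposedly exclusive signal has a second source, which distorts the answer.

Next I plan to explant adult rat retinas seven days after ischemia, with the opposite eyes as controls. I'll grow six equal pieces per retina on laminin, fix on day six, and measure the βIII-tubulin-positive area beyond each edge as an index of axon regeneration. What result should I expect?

My index assumes that a signal keeps a single source after a perturbation. If another source grows, the total can rise whatever the intended one does. For me, βIII-tubulin is MPP8 and axons are HUSH, while glia slip into the measurement as the macrophages do. The direction comes from retinal biology: ischemia brings more Müller cells and astrocytes out of the explant, and some express βIII-tubulin. So I expect a larger area on the ischemic side, exaggerating any benefit. Real regrowth can increase at this interval too, and area won't tell me how much is which.

I'll add the glial marker GFAP. Simply subtracting its pixels would resemble the CD14 mistake, because axons often lie on glial processes. Since my problem is overlap in space, confocal sections are the way to separate them. I'll count thin, continuous, tubulin-positive, GFAP-negative fibres crossing a line 200 µm from the edge, with eye identity hidden, then average per retina and compare the counts within each rat.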